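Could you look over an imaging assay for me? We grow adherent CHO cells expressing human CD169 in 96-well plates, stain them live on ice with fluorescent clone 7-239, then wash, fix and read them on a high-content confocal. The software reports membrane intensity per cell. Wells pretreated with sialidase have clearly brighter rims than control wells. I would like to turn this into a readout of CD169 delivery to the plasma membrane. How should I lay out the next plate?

Your brighter wells are the ones that lost sialic acid, and your only probe is 7-239. CD169 binds sialic acids on its own membrane, and this cis masking can hinder even a nanomolar antibody. Removing them should brighten 7-239 staining without any receptor being delivered. A microscope counts bound antibody just as a cytometer does.

The essential addition is clone 7D2. Although it also blocks ligand binding, it responds little to desialylation and is the better guide to abundance.

1. Assign paired wells to buffer or Clostridium perfringens neuraminidase, starting at 0.4 U/ml for one hour at 37 °C. Verify in spare wells that MAL-II lectin staining drops.
2. Give 7-239 and 7D2 their own wells under each treatment, because probes can help or hinder each other. Include background wells, and keep staining before fixation.
3. Run a dilution series of each clone under both treatments. A flat top on the control curve does not establish complete labeling.
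4. With exposure held constant, take the median membrane intensity per well and subtract the matching background.
5. For each clone, compute R = enzyme / buffer. Then divide R for 7-239 by R for 7D2 to obtain an uncalibrated unmasking index.
6. In further wells, check that fluorescent GM3 liposomes bind better after the enzyme and that blocking CD169 prevents their binding. Do not scale this signal to 7-239, which would cancel part of the effect.

If the index repeatedly exceeds one while 7D2 stays nearly level, a similar amount of receptor has become easier to reach. Delivery is worth pursuing if both clones brighten substantially, in which case confirm it by surface biotinylation and immunoblotting.

The clone difference rests on limited flow cytometry evidence from one overexpressing line, so let this plate establish its size in your CHO cells.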